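An early step can run normally while a later one fails, so evidence that a process has begun tends to exaggerate how often it ends well.

In Hydra, a small freshwater animal, removing head and foot and holding a wound open activates head-promoting Wnt genes. Some strains then grow extra heads. The AEP strain activates the genes but grows none, possibly because its body inhibits head formation more strongly.

In young malaria parasites, a pulse of dihydroartemisinin can raise the share carrying an early sexual marker without increasing the recognisable sexual forms seen days later. The drug may turn on a few genes without driving further development.

**Apply it**

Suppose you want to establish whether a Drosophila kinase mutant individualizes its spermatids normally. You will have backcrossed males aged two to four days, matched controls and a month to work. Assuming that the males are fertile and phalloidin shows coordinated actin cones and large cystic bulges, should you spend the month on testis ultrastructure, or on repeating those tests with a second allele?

Again, something under way is being offered as something achieved, leaving later failures uncounted.

| Case | Encouraging sign | Actual outcome |
|---|---|---|
| Hydra | Wnt expression | Extra heads |
| Malaria | Early marker | Sexual forms |
| Fly | Moving cones | Enclosed, cleared spermatids |

A second allele could give the same false reassurance. Nor does fertility close the gap, since it needs only some cysts to succeed. On limited evidence, a line passing all these tests can fail in around half its cysts.

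**Choose ultrastructure.** By electron microscopy, find mature cysts, which lie centrally and have dark major mitochondrial derivatives. Give each one score for individual membranes around all 64 spermatids and another for cytoplasm removal. Sample several males, and require both scores to match controls within a margin fixed in advance.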